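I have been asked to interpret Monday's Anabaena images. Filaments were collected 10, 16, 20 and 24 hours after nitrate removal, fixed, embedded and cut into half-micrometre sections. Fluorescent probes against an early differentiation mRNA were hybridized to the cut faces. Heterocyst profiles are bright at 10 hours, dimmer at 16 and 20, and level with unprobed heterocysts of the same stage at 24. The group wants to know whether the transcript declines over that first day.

Could the blank be a failure of probe entry? That is a concern in whole, ethanol-permeabilized filaments, where heterocysts can go dark at about one day and label again at about two, probably because the new envelope is temporarily tight. With such material I would keep sampling and check the maturity of late positives.

These probes, however, went onto sections. The knife has exposed the cytoplasm, so no envelope stands in their way at any age. I will quantify the existing series against its matched backgrounds as usual and report that the transcript falls below detection by 24 hours.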